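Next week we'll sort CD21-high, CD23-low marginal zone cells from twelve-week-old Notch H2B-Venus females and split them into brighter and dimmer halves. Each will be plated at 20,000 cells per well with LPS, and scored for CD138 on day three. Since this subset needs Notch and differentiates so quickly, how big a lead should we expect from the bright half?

You're ranking cells by how much of a product they still hold, and treating that as how much stimulus they got. Such rankings can break down when cells preparing for a new role keep the product less well. Your dim half may then hold well-signalled cells already on their way, and a strong response from them would be misread as a benefit of low Notch.

I wouldn't expect a bright lead at all. About half of marginal zone cells are dim yet high in Hes1, and they carry more Ki-67, Irf4 and Blimp1. They may well finish ahead, though that remains a prediction. In unfractionated LPS cultures, dimness also tracks CD138 among equally divided cells, possibly through faster reporter loss.

Place your sort gate at the histogram's valley, and check Hes1 and Dtx1 in both fractions. Add a far-red division dye so that you can compare CD138 generation by generation, and report the groups as Venus-bright and Venus-dim, without ranking their Notch histories.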